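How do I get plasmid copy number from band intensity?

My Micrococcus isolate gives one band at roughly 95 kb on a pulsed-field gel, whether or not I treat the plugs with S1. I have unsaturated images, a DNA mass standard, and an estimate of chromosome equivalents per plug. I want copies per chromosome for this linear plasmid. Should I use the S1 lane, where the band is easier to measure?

Matching bands can arise from one linear plasmid, from a circle that migrates untreated, or from two plasmids of similar size. In the last case, a circle stays in the untreated well and joins the other plasmid after S1 opens it. Measuring that band would credit two plasmids' DNA to one and inflate your answer. Brightness cannot settle which case you have.

First sequence the strain, examine all unplaced contigs, and check possible circles by outward PCR and junction sequencing. Then hybridize replicon-specific probes to a blot of both lanes that includes the wells. A trapped circle lights up the well before S1 and the band afterward. A migrating plasmid lights up the band in each lane.

Before calling either linear, cut it at a single site far from the presumed ends. Two shorter pieces support linearity, while one full-length piece indicates a circle.

Finally, measure each validated replicon separately by calibrated qPCR. Copies per chromosome equal the copies of a unique plasmid target divided by the copies of a single-copy chromosomal target.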